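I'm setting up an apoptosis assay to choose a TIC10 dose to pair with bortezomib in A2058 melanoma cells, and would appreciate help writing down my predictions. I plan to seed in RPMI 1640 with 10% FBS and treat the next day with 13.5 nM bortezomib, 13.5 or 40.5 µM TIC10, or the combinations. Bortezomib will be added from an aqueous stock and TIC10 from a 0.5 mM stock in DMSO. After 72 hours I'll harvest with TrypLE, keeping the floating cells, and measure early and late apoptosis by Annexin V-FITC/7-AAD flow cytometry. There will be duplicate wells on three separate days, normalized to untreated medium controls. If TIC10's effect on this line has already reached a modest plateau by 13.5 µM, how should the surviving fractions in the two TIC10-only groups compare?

Start with what goes into each well along with the TIC10. Reaching 13.5 µM from a 0.5 mM stock is a 37-fold dilution, which brings in 2.7% DMSO. Reaching 40.5 µM is about a 12-fold dilution, which brings in 8.1%. The solvent stays with the cells for all 72 hours, while your medium controls and bortezomib-only wells receive none.

For that to be harmless, A2058 cells would have to tolerate far more than the usual 0.1 to 0.5%. Around 2.7% commonly slows growth and can cause some death over three days, and 8.1%, which is over 1 mol/L, should kill most of the cells. Normalizing to untreated medium assigns all of that damage to TIC10.

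At harvest, keeping the floating cells rightly retains much of the dead population, which will appear as Annexin V-positive and largely 7-AAD-positive. Cells that died early may fragment and be lost in the spin or debris gate, however, and cells that merely stopped dividing still score as viable. Your percentages could therefore understate the loss, though hardly enough to hide toxicity on this scale.

So although a true plateau would predict similar surviving fractions, I would write down that survival will be much lower at 40.5 µM, probably close to zero, mainly because of DMSO. The 13.5 µM group may also look worse than the drug alone warrants, and the combinations will be confounded in the same way. Before running this, make a stronger stock, such as 20 mM if your form of TIC10 dissolves that far, which gives about 0.2% DMSO at the top dose. Match that level in every well and normalize to the vehicle control. With that change, your two TIC10-only groups should show similar, modestly reduced survival.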